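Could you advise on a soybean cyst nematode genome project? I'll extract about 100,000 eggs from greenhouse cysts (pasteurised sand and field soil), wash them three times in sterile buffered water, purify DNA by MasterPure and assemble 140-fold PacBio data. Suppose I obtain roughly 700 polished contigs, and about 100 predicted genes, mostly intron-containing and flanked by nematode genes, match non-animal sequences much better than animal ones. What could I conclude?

You could conclude that these genes are very likely part of the nematode's genome and are good candidates for horizontal acquisition.

Washed eggs from soil-grown cysts can still carry bacterial, fungal or soybean DNA, so contamination is a natural thought. However, that DNA would normally assemble into separate contigs, whereas your genes mostly sit between nematode genes. Explaining them as contaminants would require many independent false joins, which is implausible with long reads at 140-fold coverage, where individual reads often span a gene and its neighbours. Spliceosomal introns also argue against bacterial carryover. Fungal and plant genes have introns too, but would not have nematode flanks.

The result also makes biological sense, since cyst nematodes carry cellulases, pectate lyases and other genes of microbial origin, and transferred genes can acquire introns over time. Report about 100 candidates, with most confidence in those having both features. Gene trees would then establish likely donors and the number of transfers, which may be well below 100 because acquired genes often duplicate.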